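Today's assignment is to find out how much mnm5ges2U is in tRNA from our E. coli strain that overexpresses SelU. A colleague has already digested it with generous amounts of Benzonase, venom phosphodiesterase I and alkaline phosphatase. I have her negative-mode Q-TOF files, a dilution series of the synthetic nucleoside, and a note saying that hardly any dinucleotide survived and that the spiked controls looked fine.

I should search the entire run for m/z 592.2 ± 0.2, alongside the nucleoside (438.206) and dinucleotide (744.232). Cleaving the dinucleotide apparently also yields this unidentified +154 Da product, a loss that spiked free nucleoside cannot expose. Since the evidence is thin, I'll verify any peak by its isotopes, base fragments and absence from an enzyme-only blank. Then I'll add all three amounts, each calculated as area over its own response factor. Should the heavier forms prove sizable and impossible to calibrate, I'll present the free amount as a minimum.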